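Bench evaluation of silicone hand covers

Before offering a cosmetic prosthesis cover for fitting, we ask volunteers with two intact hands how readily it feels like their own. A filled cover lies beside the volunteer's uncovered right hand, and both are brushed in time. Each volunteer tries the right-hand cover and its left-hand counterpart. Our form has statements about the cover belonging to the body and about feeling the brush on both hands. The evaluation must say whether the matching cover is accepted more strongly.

1. Score ownership apart from touch on both hands. With the real hand in view, a wrong-sided cover can produce about as much doubled touch while feeling less owned. A form total dilutes the ownership difference and can roughly halve your power.
2. Include "The cover felt like my hand," because volunteers could reject any mention of right hands on wording alone.
3. Book about 25 volunteers, which gives roughly 80% power for the moderate ownership effect expected. Pilot each new material to refine this number.
4. Subtract each volunteer's left-cover ownership score from their right-cover score. Calculate t = mean difference/(SD of differences/√n), with n − 1 degrees of freedom. This is the primary test because ownership is what should depend on side.
5. Report doubled touch as secondary. High ratings with the left cover show neither acceptance nor a faulty control.
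6. Inspect the touch difference and its confidence interval, since the evidence that touch ignores side is thin. Call it unchanged only after an equivalence test.
7. Keep the real hand visible, because these expectations do not extend to a hidden hand.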